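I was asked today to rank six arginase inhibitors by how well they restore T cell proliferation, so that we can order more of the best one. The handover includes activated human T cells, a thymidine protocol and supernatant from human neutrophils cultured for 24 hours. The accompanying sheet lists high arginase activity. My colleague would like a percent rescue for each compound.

Rescue requires suppression, and I doubt this batch suppresses. Neutrophils shed a small stimulant within minutes, while arginase takes two to three days of conditioning to prevail. Despite that enzyme reading, day-old supernatant could raise counts unaided, making useless compounds look successful against plain medium.

I'll condition 2.5 million cells/ml for 72 hours, with each compound or vehicle present throughout. Since that timing is provisional, I'll first confirm that vehicle supernatant falls below the activated medium control. Then I'll rank gains over vehicle, expecting good inhibitors to overshoot the medium control.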